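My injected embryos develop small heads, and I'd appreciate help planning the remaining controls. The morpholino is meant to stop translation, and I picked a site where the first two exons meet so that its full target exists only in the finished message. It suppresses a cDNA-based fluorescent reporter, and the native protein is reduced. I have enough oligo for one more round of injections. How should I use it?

Half a target can be enough: around 12 consecutive bases pairing with pre-mRNA can leave an intron unspliced. Evidence is scant, but neither of your assays excludes this. Inject your usual dose, keep control-injected siblings, and run RT-PCR across that junction. Retention adds the intron's length. Sequence any such band that survives DNase, depends on reverse transcriptase and exceeds controls. Quantify normal message against a reference too, since faulty transcripts can decay. If you later target an internal exon, even at a start codon, amplify across it to detect skipping as well.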